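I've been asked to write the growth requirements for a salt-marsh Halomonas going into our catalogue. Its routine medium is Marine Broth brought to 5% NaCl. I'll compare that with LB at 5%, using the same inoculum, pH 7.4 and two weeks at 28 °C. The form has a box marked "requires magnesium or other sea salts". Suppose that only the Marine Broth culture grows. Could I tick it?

The argument would be one of elimination: NaCl is equal on both sides, so something else must be lacking. But equal supply doesn't guarantee equal demand. When the whole background changes, the amount of a component needed for growth can change with it, and then that component hasn't been eliminated.

Halomonas is known to behave this way, often wanting more NaCl in LB. My two broths wouldn't even have the same total salinity, since Marine Broth carries other salts. That may contribute, although the actual cause is unknown. If I ticked the box, I might send every future user off to buy a medium they don't need.

So I could write only "no growth in LB with 5% NaCl". That falls short of a nutrient requirement, particularly as about three in four strains that fail at a listed 2–5% will grow once NaCl reaches 8%.

I'll make 8% my principal LB test, using 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, and add 2% in case this strain prefers less. Both get the full 14 days beside the Marine Broth control. If either grows, and grows again on subculture, I'll enter that medium and concentration together. If all three levels fail, I'll recommend the original broth. The box stays empty unless adding magnesium or another sea salt actually restores growth.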